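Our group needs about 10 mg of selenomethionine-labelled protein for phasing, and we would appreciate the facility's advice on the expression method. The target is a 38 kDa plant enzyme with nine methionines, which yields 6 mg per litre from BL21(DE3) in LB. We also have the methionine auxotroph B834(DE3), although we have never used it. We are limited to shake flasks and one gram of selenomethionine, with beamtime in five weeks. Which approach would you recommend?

We recommend staying with BL21(DE3) and suppressing methionine synthesis by feedback inhibition. Incorporation usually exceeds 90%, and nine methionines in 38 kDa should be ample for phasing.

1. Grow an overnight starter in M9 with 0.4% glucose and antibiotic, then dilute 1:100 into the same medium at 37°C.
2. At an OD600 of 0.6, add 100 mg/L each of lysine, phenylalanine and threonine, 50 mg/L each of isoleucine, leucine and valine, and 60 mg/L of L-selenomethionine, which is toxic and should be weighed in a hood.
3. Induce 15 minutes later under your usual conditions, or with 0.5 mM IPTG overnight at 20°C.
4. Purify promptly with 0.5 to 1 mM TCEP to limit oxidation.
5. Confirm labelling by intact mass, expecting 47 Da extra per site.

Run one litre this week. Expect 2 to 3 mg, so six more litres in week two should suffice, using 420 mg of selenomethionine overall (double if yours is DL). That leaves three weeks for crystals, which seeding from native ones can speed up.

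Switch to B834(DE3), in defined medium with 50 mg/L selenomethionine, only if incorporation is poor, as it labels almost completely but grows more slowly. If yield is the problem, add vitamins and trace metals.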